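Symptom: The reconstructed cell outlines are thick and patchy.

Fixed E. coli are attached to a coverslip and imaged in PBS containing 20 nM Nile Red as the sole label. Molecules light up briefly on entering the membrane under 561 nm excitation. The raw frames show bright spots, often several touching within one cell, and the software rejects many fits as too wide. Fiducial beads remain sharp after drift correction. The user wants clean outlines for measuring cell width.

The likely cause is that too many molecules are emitting at once. The software fits neighbouring spots as one, placing a localisation between them or rejecting the fit. Lower the dye concentration and keep the PBS.

Buffer does deserve attention when Hoechst conjugates of JF503, JF549 or JF646 are used to image DNA in fixed bacteria. Those probes give more photons in Tris with cysteamine than in PBS, even though binding already makes them blink. The only label here is Nile Red, which belongs to a different dye family. There is no basis for assuming the same benefit, and PBS is a standard medium for it.

1. Wash the chamber three times with PBS to remove excess dye. Avoid detergent, which would disrupt the membranes being measured.
2. Add freshly diluted Nile Red at about 2 nM in PBS and let it equilibrate for a few minutes.
3. Record a few hundred frames at the existing settings and inspect them. Dilute further if spots still touch, or raise the concentration gradually if events are very scarce.
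4. Focus on the middle of the cells and use inclined illumination to limit background. An off-centre focal plane can also distort the apparent outline.
5. Collect a full movie, extending it until the outlines are continuous. Fewer events per frame will usually require more frames.
6. Fit the spots, apply the usual width filter and correct drift with the beads. Merge localisations that belong to one event in consecutive frames.
7. Reconstruct the first and second halves of the movie separately, and check that they give matching cell widths.

The fault is resolved when spots are isolated, few fits are rejected and further dilution no longer thins the outline. Some thickness will remain because a curved membrane is being projected onto a flat image.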